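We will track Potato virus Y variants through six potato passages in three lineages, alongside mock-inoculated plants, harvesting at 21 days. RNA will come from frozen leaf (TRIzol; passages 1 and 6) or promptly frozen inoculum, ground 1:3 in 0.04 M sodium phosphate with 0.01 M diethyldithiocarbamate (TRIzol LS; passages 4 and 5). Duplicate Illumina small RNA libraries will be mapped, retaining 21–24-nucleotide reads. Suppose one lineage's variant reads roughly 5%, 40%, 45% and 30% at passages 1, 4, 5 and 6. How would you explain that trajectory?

The variant most likely became much more common in that lineage between passages 1 and 4, then persisted alongside the original allele, with a plateau and a modest apparent decline. It did not approach fixation at any sampled passage.

The switch between leaf and inoculum might seem to explain the higher middle values, but both sample the virus in infected leaf tissue. Prompt freezing limits degradation, and TRIzol LS is essentially the same extraction chemistry adapted for liquids. Any difference in yield should affect both alleles nearly equally, leaving their ratio intact. Moreover, passages 1 and 6 were prepared identically and still differ sixfold.

Drift is a reasonable cause, since inoculation and systemic movement impose bottlenecks that can shift frequencies sharply in either direction. Selection or linkage to a favoured mutation could also contribute, and a parallel rise in the other lineages would favour selection. The step from 40% to 45% deserves little weight, while the fall to 30%, if both libraries agree, is compatible with another ordinary passage bottleneck.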